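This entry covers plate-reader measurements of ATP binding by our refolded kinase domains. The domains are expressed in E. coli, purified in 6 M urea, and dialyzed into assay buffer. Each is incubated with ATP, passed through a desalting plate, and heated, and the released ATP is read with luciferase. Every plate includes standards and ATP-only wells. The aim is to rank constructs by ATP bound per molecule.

Luciferase detects ATP regardless of origin, including host ATP that outlasts urea and dialysis.

1. Process each preparation without ATP, beside buffer wells, because ATP-only wells miss anything the protein carries.
2. Subtract buffer from untreated protein, and ATP-only wells from treated protein. Divide each molar amount by its recovered monomer, because recoveries vary.
3. Report both values and rank by treated minus untreated, disregarding gains within replicate uncertainty.
4. Recheck every batch, since evidence on retention is scant. Omit the correction only when the measured background is negligible.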